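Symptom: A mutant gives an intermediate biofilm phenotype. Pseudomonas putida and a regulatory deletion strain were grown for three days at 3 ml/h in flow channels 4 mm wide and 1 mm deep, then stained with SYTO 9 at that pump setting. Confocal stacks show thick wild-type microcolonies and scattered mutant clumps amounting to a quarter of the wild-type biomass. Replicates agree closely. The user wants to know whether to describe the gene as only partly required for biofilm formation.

Flush all channels identically with faster-flowing medium at growth temperature, then image again. Your growth flow exerts only about 1 mPa, so unattached cells can stay and be counted, making a severe defect look partial in every replicate.

No standard rate exists. In a spare wild-type channel, raise the flow stepwise until drifting cells vanish and biomass levels off without microcolonies tearing. Apply that rate and duration throughout, comparing the same fields before and after. Return to growth flow and stain with SYTO 9 and propidium iodide. Claim residual biofilm only for clumps that stay and are viable.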